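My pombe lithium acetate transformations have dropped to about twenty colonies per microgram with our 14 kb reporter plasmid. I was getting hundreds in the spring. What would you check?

My first suspect is the PEG, followed by the plasmid prep. Transform one batch of cells with your reporter and a small, trusted plasmid, each with old and fresh solutions. If fresh solutions rescue both, it's the reagents. If only the reporter is down, it's the DNA. If everything stays low, check the cells and plates.

1. PEG degrades and concentrates with storage. Make fresh 50% PEG 3350 or 4000 and 0.1 M lithium acetate at your protocol's pH. Replace the carrier too, boiling it for five minutes and chilling on ice.
2. Large plasmids are easily damaged or rearranged. Run yours uncut and digested, and quantify by fluorescence, since RNA inflates absorbance readings. Reprep if doubtful.
3. The cells may have changed. Restreak from the freezer and harvest at 0.5 to 1 × 10^7 cells/ml in minimal medium, using 10^8 cells and 1 µg DNA.
4. The heat shock or selection may have drifted. Check that the bath really reaches 42 to 43°C, and pour fresh plates, including thiamine if the reporter uses nmt1. For drug selection, allow overnight recovery first.

If yields stay low, electroporate cells washed in ice-cold 1 M sorbitol. Meanwhile, twenty colonies is plenty for making a reporter strain, so streak out four and carry on.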